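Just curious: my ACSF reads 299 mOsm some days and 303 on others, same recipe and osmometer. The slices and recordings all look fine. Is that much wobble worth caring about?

No, that's fine. A spread of 4 mOsm is just over 1%, about what you'd expect from ordinary osmometer repeatability plus small differences in weighing and making up to volume. Both readings are normal for ACSF, and your slices are happy, so I wouldn't adjust anything.

It would only be worth a closer look in a few situations.

- If a batch lands about 10 mOsm or more from your usual value, read it again and check a standard. If the standard is right and the batch is still off, remake it, because adjusting the total won't correct a missing or doubled ingredient.

- If readings creep in one direction over several weeks, check the calibration first, then look for evaporating stocks or salts that have absorbed moisture.

- If you switch solutions during a recording, keep them within about 5 mOsm, since an abrupt step matters more than a difference between days. Splitting one batch into control and drug solutions usually takes care of this, though DMSO raises the reading by roughly 14 mOsm at 0.1%, so match the vehicle.

If you're curious how much is the instrument, run three fresh samples from one bottle. You may well see most of the same wobble.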